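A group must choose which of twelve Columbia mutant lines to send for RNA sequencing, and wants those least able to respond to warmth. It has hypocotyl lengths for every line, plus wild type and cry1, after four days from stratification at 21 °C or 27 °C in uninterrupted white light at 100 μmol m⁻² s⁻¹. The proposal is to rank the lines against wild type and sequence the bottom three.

Each pair of mean lengths yields P = 100 × (L27 − L21)/L21, and the ranking uses R = P(mutant)/P(wild type). When wild type's P is small, measurement error makes R unstable and defective lines resemble normal ones.

That denominator depends jointly on intensity, schedule and photoperiod. Light activates CRY1, which inhibits the growth regulator PIF4. In young seedlings under constant bright light, little response survives, so these data cannot support a reliable shortlist.

It follows that the group should regrow where P is large. Without long nights, that means four days at about 10 μmol m⁻² s⁻¹, or, at 100, four cool days followed by four at the assigned temperatures. With 8-hour days, P can approach 200% from germination even at 150.

Rescaling old values cannot substitute, because rankings can change: cry1's R exceeds one now but should fall below one in dim light or after pre-growth. Support for that reversal is slim, so pilot both controls at several intensities.

Then rank using three biological replicates of at least 30 seedlings per group, check low scorers for tall baselines, and collect RNA under that same regime.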